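A mass spectrometrist would naturally assume that more runs will fill out a library of sugar-bearing peptides. But FragPipe 22.0 by default exports only sugars listed in one database, so the others stay missing.

Similarly, testing scalp recordings only at a pulsing tone's central frequency misses listeners who respond detectably only at a side frequency, possibly through differences in encoding. Both rules demand something that some real cases lack.

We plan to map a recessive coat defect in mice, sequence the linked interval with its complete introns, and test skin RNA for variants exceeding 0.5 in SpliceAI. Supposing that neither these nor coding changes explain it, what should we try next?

Again a single entry requirement could hide a whole class. In humans, branchpoint variants are the unlisted sugars: they can score zero, for unknown reasons, so relaxing the cutoff cannot restore them all. In mice this is a suspicion, but it could cost us the mutation.

1. Select and rank variants separately by overlap with mouse branchpoints or the two preceding bases. Lacking maps, seek the consensus 15–40 nucleotides before acceptors, an unvalidated fallback.
2. Flag new acceptor dinucleotides between branchpoint and natural acceptor.
3. Whatever their scores, compare mutant and control RNA for skipping and retention, which should reveal whether the filter lost a real defect.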